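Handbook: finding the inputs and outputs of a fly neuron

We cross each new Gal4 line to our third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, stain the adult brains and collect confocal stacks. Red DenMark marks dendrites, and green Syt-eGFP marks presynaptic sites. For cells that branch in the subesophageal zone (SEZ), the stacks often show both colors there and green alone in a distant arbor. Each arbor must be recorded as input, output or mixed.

Do not record the SEZ arbor as mixed yet. This reporter can stain the SEZ green, apparently independently of Gal4.

1. Cross the same stock to flies without Gal4, then stain and image the progeny alongside your samples with identical settings. This step matters most, because extra brains and sparser drivers all carry the same reporter.
2. Review unrelated drivers crossed to this stock. A recurring SEZ pattern suggests background.
3. Map the cells separately with a membrane marker, ideally in single-cell clones. Check puncta against their branches in single optical sections, because projections superimpose unrelated fibers.
4. In every target region, accept only puncta that follow those branches and clearly exceed the range among controls at that location. Real terminals can coexist with background.
5. Resolve doubtful signal with tagged Bruchpilot-short and its own driverless control, which gives independent evidence.

Until then, record the main polarity and list the SEZ puncta as uninterpreted. The artifact rests on one laboratory's qualitative observation, so if your controls are blank in the SEZ, set the concern aside.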